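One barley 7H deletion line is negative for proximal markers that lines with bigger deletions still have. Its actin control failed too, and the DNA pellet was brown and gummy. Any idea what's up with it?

It's almost certainly a bad DNA prep. With actin failing too, those negatives tell you nothing about the deletion, so score them as missing for now. A brown pellet points to oxidized phenolics and a gummy one to polysaccharides, and both inhibit PCR.

The quickest check is to run actin on 1:10 and 1:50 dilutions. Alongside, run a good barley DNA alone and spiked with 1 µL of the undiluted suspect prep. If dilution restores the band or the spike kills the good reaction, you have inhibition. If the spiked reaction works and the dilutions stay blank, the DNA is more likely degraded or scarce, which a 0.8% gel will show. Don't trust a NanoDrop concentration on this sample.

Either way, I'd re-extract from 50 to 100 mg of young green leaf, kept frozen until it meets the buffer. Use 2% CTAB with 1.4 M NaCl, 2% PVP and freshly added 1% mercaptoethanol, for 30 minutes at 65°C. Extract twice with chloroform and isoamyl alcohol (24:1), precipitate with 0.7 volumes of room temperature isopropanol, and wash twice in 70% ethanol. Resist adding extra tissue, since overloading is a common cause of pellets like yours. If the plant is old or stressed, use its youngest tiller.

If this prep is all you have, put it through a cleanup column, or bring it to 2 M NaCl and reprecipitate with two volumes of ethanol, which leaves much of the polysaccharide in solution. BSA at about 0.4 µg/µL in the PCR also helps with phenolics.

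Once actin amplifies, repeat the proximal markers beside the intact 7H parent, a larger deletion line and water, ideally with actin in the same tube. I expect they'll come back. Only if they stay negative on clean DNA would I check the line's identity and look for an interstitial deletion or loss of the chromosome, starting with markers on the other arm.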